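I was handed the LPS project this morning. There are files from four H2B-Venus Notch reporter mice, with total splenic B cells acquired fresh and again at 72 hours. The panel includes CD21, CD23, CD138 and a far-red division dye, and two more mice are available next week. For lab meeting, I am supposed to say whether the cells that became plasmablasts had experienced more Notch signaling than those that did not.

A quick comparison of Venus medians would probably have me announcing that plasmablasts had seen less Notch, which these files cannot establish. Even correcting for division won't rescue that claim, because I should expect more dim cells as CD138 rises within a generation.

I'll make that my first figure: one dye peak, split into CD138-negative, intermediate and high bins, with the Venus-low percentage for each.

Then I need the fresh marginal zone histograms. About half of those cells should already be dim, and that subset tends to keep high Hes1 while looking readier to differentiate. I'll cut at the valley and record the dim share and bright median separately.

Our mixed cultures can't distinguish dim founders differentiating preferentially from bright ones losing protein, and no loss mechanism is established. Next week I'll therefore sort both fractions, sample them for Hes1 and Dtx1, and stimulate them separately. Dilution predicts starting fluorescence divided by 2^n after n divisions, with background subtracted. I'll keep only generations predicted to exceed background. Falling below the prediction would suggest extra loss, while exceeding it would suggest fresh synthesis.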